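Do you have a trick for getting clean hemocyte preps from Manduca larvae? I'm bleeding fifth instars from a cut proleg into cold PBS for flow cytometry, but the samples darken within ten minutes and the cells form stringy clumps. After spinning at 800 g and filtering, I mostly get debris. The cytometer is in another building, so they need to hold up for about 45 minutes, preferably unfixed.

Swap the PBS for an acidic anticoagulant buffer. The darkening is phenoloxidase activity and the strings are clotting, and cold PBS stops neither. A standard recipe is 98 mM NaOH, 186 mM NaCl, 17 mM EDTA and 41 mM citric acid, pH 4.5. Add phenylthiourea fresh to about 1 mM to block melanization, taking care because it is toxic.

Chill feeding larvae on ice for 15 to 20 minutes, wipe with ethanol and dry. Let the hemolymph drip straight into five to ten volumes of ice-cold buffer in a low-binding tube, mixing immediately. Don't squeeze, and keep larvae separate so that one bad bleed can't spoil a pool.

Your spin is probably adding to the debris, so use 200 to 300 g for five minutes at 4°C. Wash once, then resuspend with a wide-bore tip in cold calcium-free PBS with 2 to 5 mM EDTA, 0.5% BSA and phenylthiourea. Carry them on ice, filter through 70 µm mesh just before running, and add propidium iodide to exclude dead cells.

On the first attempt, check a drop under the microscope before and after spinning. Clumps beforehand call for faster mixing and more buffer, while damage afterwards calls for a gentler spin. If they still won't last, fix in 2% formaldehyde for 15 minutes after washing.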